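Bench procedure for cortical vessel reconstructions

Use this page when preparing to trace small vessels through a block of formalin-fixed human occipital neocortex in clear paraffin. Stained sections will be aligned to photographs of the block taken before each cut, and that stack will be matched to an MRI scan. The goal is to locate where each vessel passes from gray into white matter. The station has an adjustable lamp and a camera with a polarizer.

The usual choice, exact Brewster lighting, gives this tissue poor contrast and pronounced stripes.

1. Position lamp and camera on opposite sides, 57° from the normal, passing s-polarized light to favor the surface.

2. Raise only the lamp a few degrees. Contrast improves, but gray and white matter swap brightness order, so identify them anatomically.

3. Inspect tissue sloping under the wax, because excess offset can expose it. If it shows, lower the lamp. If it stays hidden but contrast is weak, go slightly higher. If it stays hidden and contrast is clear, lock the lamp and start, despite leftover stripes.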